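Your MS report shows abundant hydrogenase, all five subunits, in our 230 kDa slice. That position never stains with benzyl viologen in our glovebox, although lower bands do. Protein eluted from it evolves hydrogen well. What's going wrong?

Most likely nothing is wrong with the enzyme or the identification, and the stain simply misses this form. Staining requires hydrogen oxidation, whereas evolution assays run the opposite way, usually with dithionite and methyl viologen. I would consider three explanations, in this order.

- The complex may need more hydrogen. Glovebox gas supplies roughly thirtyfold less than pure hydrogen, which can leave even a major form invisible while others stain. Seal the gel in anoxic buffer at pH 8 with 1 mM benzyl viologen, flush with 100% hydrogen at a vented station, and keep it under that gas until no new bands appear. Compare a matched lane under glovebox gas. Add 1 mM triphenyltetrazolium chloride after activation to accumulate permanent color.
- It may need reductive activation, which dithionite supplies in the evolution assay. Preincubate the gel under pure hydrogen for one to two hours, then add stain with just enough dithionite to leave a faint violet tint.
- The intact complex may couple poorly to benzyl viologen. Try its physiological acceptor, such as NAD(P) if it has diaphorase subunits, plus ferredoxin if it is bifurcating.

The quickest test is to follow benzyl viologen reduction by the eluate at 600 nm, with and without activation, under both glovebox gas and pure hydrogen. If all four fail, change the acceptor. Also stain a lane under nitrogen to confirm that the lower bands, which could be subcomplexes or other isoenzymes, depend on hydrogen.

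If the position still will not stain, measure evolution from consecutive slices alongside a native immunoblot.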